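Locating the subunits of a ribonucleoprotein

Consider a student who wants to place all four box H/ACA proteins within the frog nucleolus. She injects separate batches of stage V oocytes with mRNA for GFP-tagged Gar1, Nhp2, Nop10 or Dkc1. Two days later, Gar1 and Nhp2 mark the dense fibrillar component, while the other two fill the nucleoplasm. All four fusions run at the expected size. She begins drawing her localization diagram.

Before assigning Dkc1 to the nucleoplasm, she should express it in embryos, where it does accumulate in nucleoli. An oocyte's nucleoli predate the injection, and core subunits probably seldom surrender their places, so a tagged resident can fail where its partners succeed. She should inject 100–500 pg of the same mRNA at the one- or two-cell stage and image after gastrulation, with Gar1 as a control. A background-subtracted nucleolar to nucleoplasmic ratio clearly above one shows enrichment. Whether embryos also work for Nop10 is unsettled, so it needs its own pilot.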